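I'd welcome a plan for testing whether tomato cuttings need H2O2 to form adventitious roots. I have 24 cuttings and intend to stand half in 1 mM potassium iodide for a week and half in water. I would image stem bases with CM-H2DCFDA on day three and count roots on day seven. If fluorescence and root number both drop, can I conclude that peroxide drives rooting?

Add a superoxide stain, and don't assign poorer rooting to peroxide loss alone. Potassium iodide (KI), given repeatedly, increases superoxide staining in Arabidopsis petals, though the support is only unmeasured images from one dye. Findings vary among labs, with KI decreasing the staining in Arabidopsis roots exposed to pathogens or carrying mutations that cause excess reactive oxygen. For tomato stems, assume neither a rise nor a steady level.

On day three, take separate stem-base samples for each dye from several treated and mock cuttings. Working in 50 mM PBS, pH 7.4, stain for 30 minutes with either 40 µM dihydroethidium (DHE) for superoxide or 10 µM CM-H2DCFDA for H2O2. Wash the latter three times in PBS. Keep each dye's imaging settings fixed, and compare matching regions with mock.

A drop confined to the H2O2 signal would make your explanation more plausible and call for a second scavenger to confirm it. Set up extra cuttings now, so that you can verify a DHE shift in either direction with nitroblue tetrazolium and report both signals beside the root counts.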